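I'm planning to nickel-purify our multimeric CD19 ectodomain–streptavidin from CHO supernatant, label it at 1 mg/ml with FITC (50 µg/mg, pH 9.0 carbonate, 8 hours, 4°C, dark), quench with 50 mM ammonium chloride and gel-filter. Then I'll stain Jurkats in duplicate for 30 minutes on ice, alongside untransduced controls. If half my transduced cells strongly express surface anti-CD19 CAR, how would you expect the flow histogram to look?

I'd expect two peaks of roughly equal area. About half the transduced cells should overlap the untransduced control, and the other half should form a clearly brighter FITC peak, at a rough guess one to two logs higher. The untransduced Jurkats should give a single low peak.

The separation should be good because the probe carries several CD19 domains and can grip several CARs at once, so it stays on through washes. Thirty minutes on ice allows binding while limiting internalisation, and Jurkats without the CAR have little to hold it.

FITC does attach to lysines, so could labelling spoil the epitope and hide positive cells? Let me see: 50 µg per mg is about 130 µM dye against roughly 20 µM subunits, assuming about 50 kDa of protein each. That's six or so dyes offered per subunit, and only some will couple, perhaps one or two, spread over the available amines on both CD19 and streptavidin. To lose strongly expressing cells, you'd have to disable nearly every CD19 arm on most of the multimers, which is unlikely with such light labelling. Eight hours at pH 9 in the cold is also mild for a disulfide-bonded ectodomain.

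Quenching and gel filtration should keep free dye out of the background, so a gate set on the untransduced cells should give you close to 50% positive in both duplicates.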